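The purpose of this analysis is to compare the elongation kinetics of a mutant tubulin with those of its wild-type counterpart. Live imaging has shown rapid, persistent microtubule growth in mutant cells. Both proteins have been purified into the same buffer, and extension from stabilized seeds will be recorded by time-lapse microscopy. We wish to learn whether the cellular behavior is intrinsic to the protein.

The pure mutant will first be tested in a dilution series that continues well below the lowest concentration supporting wild-type growth. A protein that favors assembly may nucleate or aggregate in solution under standard conditions, yet give good measurements at roughly a third of the concentration. Testing only matched concentrations could miss its usable range entirely.

To anchor the series, we will confirm three working wild-type concentrations in our buffer. For yeast protein, the starting values are 0.5, 0.7 and 0.9 µM. Mutant dilutions will span the confirmed range and extend at least fivefold beneath it. If measurable growth occurs, we will collect rates at several concentrations there and omit blending. The cellular phenotype alone does not justify a blend.

If no dilution is usable, each wild-type chamber will be paired with a 1:1 blend at the same total. Totals will be selected so that the wild-type portion is insufficient for growth. A control will contain only the largest such portion, which is 0.45 µM for the values above. Growing blends beside a nongrowing control will establish that the mutant contributes. If the control grows, we will lower the totals. The evidence for blending is slim, so this control is mandatory.

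Remaining chambers will provide independent repeats. If both approaches fail, we may explore a lower mutant fraction, an untested option. Unextended seeds will not be scored as inactivity or overassembly, and we will pellet a warmed reaction to look for polymer or aggregates.

For each series, growth rate v will be regressed on total concentration C as v = kC − b. We will compare slopes, which reflect apparent on-rates, along with rates at any shared totals. Without overlap, the comparison will rest on slopes. Apparent critical concentrations, b/k, will be labeled as extrapolations and will not determine loading. Blend estimates will not be converted into pure-mutant values, because the dependence on mixing ratio is unknown.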